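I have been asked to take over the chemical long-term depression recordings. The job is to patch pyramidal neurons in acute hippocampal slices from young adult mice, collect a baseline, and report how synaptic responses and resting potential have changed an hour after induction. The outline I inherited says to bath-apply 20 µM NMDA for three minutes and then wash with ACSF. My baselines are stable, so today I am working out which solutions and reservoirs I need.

The word that stops me is "wash", because nothing else in this outline ends the stimulus. NMDA will stay in the slice after I turn the valve, and depolarized cells lose their magnesium block. That is probably why even this brief dose leaves some neurons permanently depolarized at this age. Discarding those could skew my sample toward hardy cells.

So I need three reservoirs: ACSF, NMDA, and 100 µM APV to shut the receptors off. All will contain 1.3 mM magnesium and 1 mM ascorbate. At 3 mL/min, I will run NMDA for three minutes, APV immediately for five, and ACSF thereafter. I must prime the lines and match their delays, since early antagonist can prevent the depression and late antagonist prolongs the excitation. Correctly timed, it still allows depression to develop.

My controls will get only the APV and be recorded just as long. The evidence for protection is qualitative, so I will tally cells that fail to repolarize in each group. If failures continue, I will check when APV really reaches the chamber.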